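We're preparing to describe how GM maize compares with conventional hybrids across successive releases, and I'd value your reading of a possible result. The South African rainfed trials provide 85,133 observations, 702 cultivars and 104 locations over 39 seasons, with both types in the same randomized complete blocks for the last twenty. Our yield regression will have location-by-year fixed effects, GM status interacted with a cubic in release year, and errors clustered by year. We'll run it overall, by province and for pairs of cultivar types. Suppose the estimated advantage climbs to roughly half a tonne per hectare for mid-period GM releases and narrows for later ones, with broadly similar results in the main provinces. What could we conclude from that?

Your comparison rests on the twenty seasons in which both types grew together. Assuming yields of roughly 5–8 t/ha, half a tonne is 6–10%, which is agronomically meaningful, and your fixed effects remove the conditions shared within each site and season.

I would first set that beside ordinary breeding progress. At roughly 0.05–0.1 t/ha a year, the peak equals five to ten years of improvement, so differences in genetic background or comparator age could account for much of it. With the cubic's main effects included, you are comparing types at the same release year. Even then, conventional releases gaining just 0.03 t/ha a year faster would close 0.3 t/ha in a decade while GM yields continued to rise.

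Later releases were also tested in later seasons. Bt protection can only recover the yield that pests would have taken, and fixed effects do not remove changes that affect the two types differently. Lower borer pressure or resistance, which is established in South African Busseola fusca, could plausibly remove a few tenths of a tonne. That would be a real narrowing, but your curve could not identify its cause.

Finally, a cubic can bend where one type has few releases. The number of recent conventional cultivars matters more here than the 85,133 observations, and provinces share cultivars. Estimates in release-year bins would show whether the decline extends beyond a sparse endpoint, although nothing you describe suggests it is an artefact.

You could conclude that, among the hybrids tested and over release years represented by both types, the estimated GM advantage peaked near 0.5 t/ha for mid-period releases and was smaller for later ones, broadly across the main provinces. Report the peak-to-late difference with its interval. That description stands, without establishing that GM yields fell or that the traits lost effectiveness.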